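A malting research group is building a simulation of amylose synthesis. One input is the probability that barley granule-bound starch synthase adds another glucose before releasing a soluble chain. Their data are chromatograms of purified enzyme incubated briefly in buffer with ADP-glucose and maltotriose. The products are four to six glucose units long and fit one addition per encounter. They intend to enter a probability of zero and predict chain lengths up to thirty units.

**1. Which chains do these data describe?**

They describe only short ones. This enzyme looks distributive early, accumulates seven-unit chains, and appears modestly processive from about eight units, where it works roughly three times faster.

**2. Would switching to maltoheptaose supply the missing input?**

It would not suffice, because its products outpace it, which can imitate chain retention.

**3. How should the group obtain the probability?**

They should follow a nine-unit acceptor beside maltotriose and compare both profiles with a release-after-every-step model built from measured, length-specific rates. They can then fit continuation probabilities by length wherever early multiple additions exceed that prediction.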